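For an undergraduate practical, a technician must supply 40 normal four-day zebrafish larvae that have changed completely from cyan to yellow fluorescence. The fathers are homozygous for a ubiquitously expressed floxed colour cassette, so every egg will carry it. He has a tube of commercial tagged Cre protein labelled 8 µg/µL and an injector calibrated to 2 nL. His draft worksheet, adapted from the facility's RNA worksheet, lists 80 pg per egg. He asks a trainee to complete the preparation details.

The usual approach is to carry over an RNA dose, as this worksheet does, but 80 pg of protein will leave the larvae cyan. An mRNA is translated many times, whereas protein gets no resupply, which probably explains why far more is required.

**1. What should replace the worksheet's figure?**

The figure should be 1 ng of TAT-Cre. Too little is the main danger, since just halving this amount leaves most larvae mosaic. When delivery is uncertain, 2 ng is the better bet. Keep 10 ng for occasions when complete conversion justifies losing roughly half the embryos.

**2. What happens at the bench?**

Divide nanograms by nanolitres to obtain the loading concentration: 1 ÷ 2 = 0.5 µg/µL. Verify the stock concentration, then add 1 µL to 15 µL of ultrapure water on ice on the day.

To size the session, divide the larvae required by the product of the healthy and fully converted fractions. That product is near two thirds, giving 60 carriers, and injecting 80 allows for a poor clutch. No further doubling is needed because every egg is a carrier.

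Put the needle into the cell of each zygote, as the penetrating tag does not make delivery into the chorion effective. Set aside uninjected and mock-injected siblings.

**3. Which larvae go to the class, and what might need changing?**

On day four, choose healthy larvae that are evenly yellow and lack cyan. Yellow alone proves little because mosaics have it too. A healthy but largely patchy batch calls for twice the dose, while clearly more death or deformity than in the siblings calls for less.

These expectations come from fluorescence with a single lot and reporter. Actual doses may be up to double the stated ones, and the start of toxicity between 1 and 10 ng is unmapped. A rehearsal at 0.5, 1, 2 and 5 ng will show which gives him the most usable larvae.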